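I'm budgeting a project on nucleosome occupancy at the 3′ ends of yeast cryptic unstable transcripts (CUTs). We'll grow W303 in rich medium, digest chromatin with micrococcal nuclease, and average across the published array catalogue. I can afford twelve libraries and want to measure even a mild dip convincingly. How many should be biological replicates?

Before dividing the budget, consider what goes into that mean. It merges entries classified by another experiment, and when unlike components are merged, replication only sharpens the blend. Trypanosome parasites fed labelled acetate illustrate this: their total fatty acids look unlabelled, probably because a large pool, partly scavenged, swamps the newly made molecules.

Your mixture can also lend a feature to transcripts that lack it. CUTs are defined by accumulating without Rrp6, but roughly a fifth of array entries aren't confirmed by RNA-seq. They account for most of the mild 3′ dip, probably because they are misclassified. Twelve chromatin libraries could give you a very precise description of the wrong transcripts.

Spend some on retesting membership first. A reasonable split is three wild-type and three rrp6Δ strand-specific RNA-seq libraries in your strain and medium. Normalise for depth, and confirm entries showing sustained elevation of about twofold or more. Use the remaining six for chromatin replicates, plotting confirmed and unconfirmed entries separately in 500 bp windows around each end. Base your CUT measurement on the confirmed group.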